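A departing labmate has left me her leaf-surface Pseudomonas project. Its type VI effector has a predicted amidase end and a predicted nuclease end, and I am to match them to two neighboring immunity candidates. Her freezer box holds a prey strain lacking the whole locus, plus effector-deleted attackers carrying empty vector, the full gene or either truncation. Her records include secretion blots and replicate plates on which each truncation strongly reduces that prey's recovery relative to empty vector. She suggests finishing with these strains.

The key step is to put each immunity candidate back into her prey and see which truncation it stops. That only works if both domains kill this prey to begin with, and her plates show that they do.

I would worry if the amidase were secreted but left the deleted kin unharmed. A functional domain can spare its own species even without immunity, and then its immunity gene seems to do nothing. That would mean finding a susceptible second species and clearing the other antibacterial effectors out of the attacker. Here I have killing to rescue at both ends, so I will follow her suggestion. The prey also retains immunity to the strain's other effectors, so those can stay.

First, I will streak out the stocks and confirm their genotypes, checking that both truncations keep the complete secretion domain and that her blots cover every construct.

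Second, I will make four prey derivatives with the same plasmid backbone, carrying no insert, candidate one, candidate two or both. They need a marker that lets me count them separately from attackers.

Third, I will mix each with her four attackers and a secretion-deficient control. My starting conditions will be four attackers to one prey cell and four hours on agar. I will adjust these if the full effector does not separate clearly from empty vector.

Fourth, I will plate survivors from independent cultures and compare log counts. For each prey, the loss is the log count after the empty-vector attacker minus the log count after the test attacker.

Finally, I will pair a candidate with a domain when it removes that loss and the other candidate does not. The full effector should spare only prey carrying both. If rescue fails, I will check immunity expression first. Once both pairs resolve in kin, the mapping is finished.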